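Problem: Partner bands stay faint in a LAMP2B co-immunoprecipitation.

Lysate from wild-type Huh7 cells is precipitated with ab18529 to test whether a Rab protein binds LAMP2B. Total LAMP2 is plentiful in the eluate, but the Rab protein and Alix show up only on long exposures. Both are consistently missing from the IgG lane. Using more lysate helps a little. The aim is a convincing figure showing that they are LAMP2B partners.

Possible cause: The bands may be arriving with LAMP2A. Although sold for LAMP2B, ab18529 can recover a good deal of LAMP2A, which associates with Alix and CD63. Scaling up would strengthen those bands while the IgG lane stayed clean.

Check: Before optimizing, probe the eluate with anti-LAMP2A ab18528. A pan-LAMP2 antibody cannot substitute, because the isoforms run together. Include an anti-LAMP2A pulldown for comparison, lysing in 0.5% NP-40 and washing in 0.15%. Support for this cross-reaction comes from just one human cell line, so let your own blot decide whether capture is mixed.

Remedy: If you find LAMP2A, disrupt exon 9A and redo the precipitation in the knockout cells. Make sure that LAMP2B, Alix and the Rab protein are still expressed. Bands that vanish were dependent on LAMP2A. Credit LAMP2B only with those that remain and that are lost when LAMP2B itself is removed.

If knockouts are unavailable: Leave proteins found in both pulldowns unassigned, and state in the figure legend that the antibody also recovered LAMP2A.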